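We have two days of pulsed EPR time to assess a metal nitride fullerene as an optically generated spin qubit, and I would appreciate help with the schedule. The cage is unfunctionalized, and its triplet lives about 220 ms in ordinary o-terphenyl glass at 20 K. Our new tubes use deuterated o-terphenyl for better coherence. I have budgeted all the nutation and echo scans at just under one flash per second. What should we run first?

Start with the lifetime, and rebudget at 0.7 Hz. With decay below 5 s⁻¹, losing about 1 s⁻¹ through host deuteration matters even for a bare cage. Allow roughly a third longer, around 300 ms, though evidence for that figure is sparse. At 0.3 Hz, scan the flash-to-echo delay out to 2 s. Fit the slow absorptive tail separately from the early polarization loss. Provided spin–lattice relaxation is much faster, that tail gives τ. Then set f ≤ 1/(4.6τ) for about 1% survival, and check that halving f leaves the echo per shot unchanged.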